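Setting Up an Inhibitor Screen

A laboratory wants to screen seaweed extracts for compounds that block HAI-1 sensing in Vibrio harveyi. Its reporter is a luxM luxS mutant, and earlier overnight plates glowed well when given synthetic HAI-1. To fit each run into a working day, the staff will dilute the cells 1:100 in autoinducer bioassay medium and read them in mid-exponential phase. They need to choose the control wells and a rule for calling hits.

An inhibitor screen needs enough induced light for a loss to be measurable. The obvious positive control, HAI-1 alone, may provide almost none on the shorter schedule. Expect roughly a thousandth of the light given by equimolar AI-2.

Three receptors feed one relay, and those lacking their signals keep phosphorylating it. Even occupied LuxN is only partly inhibited, so LuxR stays low. The overnight plates are a poor guide because the mutant retains CqsA. Its product, CAI-1, accumulates mainly around stationary phase and may have acted with the added HAI-1. The better model for an early reading is the dark luxS cqsA mutant, which makes only HAI-1.

The screen should therefore be built on the boost that HAI-1 gives to a little AI-2.

1. Cross D-HAI-1 with AI-2, each at 0, 0.1, 0.25, 1, 5 and 25 µM, and read at the intended screening time. The L-isomer is essentially inactive.

2. Calculate R as blank-corrected light divided by optical density.

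3. Find mixtures for which R(both) exceeds R(HAI-1) + R(AI-2) − R(vehicle). Look at 0.1–0.25 µM AI-2, where 0.1 µM HAI-1 may about double the light. More HAI-1 is unlikely to widen that window.

4. Use the best mixture as the uninhibited control, and the same AI-2 dose alone to represent complete loss of the HAI-1 response.

5. Calculate percent inhibition as 100 × [R(both) − R(both plus extract)]/[R(both) − R(AI-2)]. Set the hit threshold beyond the control scatter, for example at three standard deviations.

6. Retest hits against AI-2 alone. Dimming there points to an effect beyond HAI-1 sensing.

Findings vary between laboratories, and the CAI-1 explanation has not been tested directly. Before committing extracts, read a pilot plate both early and late, and compare a triple synthase mutant with and without a CAI-1 source. The early ratio should not be applied to overnight readings, spent medium or receptor mutants.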